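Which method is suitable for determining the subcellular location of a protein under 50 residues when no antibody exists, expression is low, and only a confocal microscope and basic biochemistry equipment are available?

The best fit is subcellular fractionation of cells expressing the protein with a small epitope tag, followed by western blotting. You can concentrate fractions to offset low expression, and a commercial tag antibody replaces the missing one. GFP is about five times your protein's size and could misdirect it.

1. Add HA, FLAG or ALFA, preferably at the native locus and away from any predicted targeting sequence. Compare both termini and check function against an otherwise identical untagged version if you can, since even a small tag at either end may disrupt a protein this short.
2. For cultured animal cells, homogenise 20 to 50 million cells without detergent, on ice with protease inhibitors. Spin at 800 g for 10 minutes for nuclei, then 10,000 g for 15 minutes for crude mitochondria. Separating light membranes from cytosol takes 100,000 g for an hour, so use sequential digitonin and Triton extraction if you lack an ultracentrifuge.
3. Run equal cell equivalents on a 16% Tricine gel and transfer briefly to 0.2 µm PVDF, since tiny proteins pass through easily. Include compartment markers and untagged cells. If the signal is weak, immunoprecipitate from each fraction first.
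4. Confirm by confocal immunofluorescence with an organelle marker, adding tyramide amplification if needed.

If you can borrow a luminescence plate reader, the 11-residue HiBiT tag gives more sensitive detection in fractions. Split GFP suits live imaging but may be too dim. Keep mild overexpression as the fallback, since it can alter localisation.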